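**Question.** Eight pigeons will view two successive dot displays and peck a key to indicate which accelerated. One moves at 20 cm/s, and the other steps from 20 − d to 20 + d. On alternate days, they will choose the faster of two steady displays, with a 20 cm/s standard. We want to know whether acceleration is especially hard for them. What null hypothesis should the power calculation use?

**Model answer.** The rewarded choice can be reached through more than one physical difference. In such tasks, equal sensitivity needn't produce equal thresholds, because the experimenter may count one difference while the subject uses another.

The whole step is 2d, but the displays finish only d apart. A bird comparing endings would need a whole step twice its ordinary threshold, Δ. One comparing within-display changes would need 1.41Δ, assuming equal, independent Gaussian noise. Pigeons might do either, so testing 2d against Δ risks a false deficit, which extra birds would only make more significant.

Base the calculation on the between-display difference, d = end speed − 20. Read d and Δ at the same accuracy in each bird, dividing both by 20 for Weber fractions. Take d/Δ ≤ 1 as the null, and calculate the power to detect the smallest excess over 1 that would matter.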